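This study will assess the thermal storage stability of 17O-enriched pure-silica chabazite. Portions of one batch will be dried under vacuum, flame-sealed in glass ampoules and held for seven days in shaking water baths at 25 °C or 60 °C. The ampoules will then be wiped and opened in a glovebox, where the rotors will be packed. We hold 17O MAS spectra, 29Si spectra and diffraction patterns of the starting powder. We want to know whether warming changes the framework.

Analysis plan: Liquid water touching a pure-silica zeolite can replace roughly 10–50% of its oxygen in a week of stirring, despite hydrophobicity and with little change in diffraction. Here the powder is dry and sealed in glass, so the bath supplies only heat and motion. We will therefore use the starting enrichment without an exchange correction. We will acquire spectra with the original settings, normalise them by mass, and compare peak positions and widths with the baseline. Diffraction and 29Si NMR will provide the usual assessment of structural change.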